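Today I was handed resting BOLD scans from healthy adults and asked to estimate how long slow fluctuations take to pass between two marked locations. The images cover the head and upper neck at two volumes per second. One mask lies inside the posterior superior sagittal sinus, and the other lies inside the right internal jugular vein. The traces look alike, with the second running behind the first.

Could this be a difference in local response speed? That matters between cortical regions, where simultaneous triggers can mimic travel, and network signals retain the delays after global regression. Findings there are mixed, so I would check against synchronous stimulation.

But both my masks sit inside large veins along one drainage route. Neither samples tissue mounting its own hemodynamic response, and blood really carries oxygenation changes between them. I'll cross-correlate the traces as usual, confirm a clear peak that repeats across runs, and report its shift as approximate venous transit time.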